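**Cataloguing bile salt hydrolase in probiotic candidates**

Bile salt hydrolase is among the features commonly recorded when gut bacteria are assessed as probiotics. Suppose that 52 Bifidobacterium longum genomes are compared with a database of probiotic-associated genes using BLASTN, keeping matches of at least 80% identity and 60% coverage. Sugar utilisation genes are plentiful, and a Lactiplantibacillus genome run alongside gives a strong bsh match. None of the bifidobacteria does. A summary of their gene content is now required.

An empty result means only that nothing resembled the stored sequence closely enough. If the database's bsh came from a lactobacillus, the bifidobacterial gene could be rejected in every genome. Neither the sugar genes nor the Lactiplantibacillus match tests that possibility.

Even a control from the same genus can mislead. At these thresholds, ABRicate with VFDB can report ail in Yersinia pseudotuberculosis and other virulence genes in Y. enterocolitica, while missing the latter's ail entirely. How widely this extends to other genes is uncertain, so each search needs its own test.

The essential control is a B. longum genome known to contain bsh, processed with the same database and settings. If it yields no match, the search cannot support a claim of absence. Check where the database entry originated, then annotate the 52 genomes, for example with Bakta. Align the candidates with verified B. longum bsh, because an annotation label alone may confuse related hydrolases. Use cutoffs that distinguish established carriers from non-carriers.

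The summary should say "undetermined" until this work is complete, and then state the confirmed count and how it was validated.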